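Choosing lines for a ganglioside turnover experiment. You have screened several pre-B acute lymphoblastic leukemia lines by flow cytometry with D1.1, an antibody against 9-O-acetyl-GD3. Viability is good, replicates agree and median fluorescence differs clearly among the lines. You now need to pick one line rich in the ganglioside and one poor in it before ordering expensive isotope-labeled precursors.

Likely problem: The brightest line may not contain the most ganglioside. D1.1 recognizes a glycan and also detects numerous proteins in pre-B leukemia extracts. Their share of the flow signal is unknown and could differ among lines.

Remedy: Extract lipids from equal cell numbers, omitting alkaline cleanup because it destroys the O-acetyl ester. Compare 9-O-acetyl-GD3 by mass spectrometry or by thin-layer immuno-overlay against a standard dilution series. Choose your pair from that ranking.

If the rankings disagree: Prepare lysates in 1% Triton X-100, pH 7.4, and probe neighboring Western strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid. This sugar modification can persist on proteins through electrophoresis and transfer. Among the D1.1 bands, look for one around 75 kDa and one around 100 kDa, the latter attributed to sialylated nucleolin.

Limits: That assignment is indirect for D1.1, and the pattern derives largely from a single line. Check it by blotting immunoprecipitated nucleolin with D1.1. Band intensities cannot supply a correction factor for surface fluorescence.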